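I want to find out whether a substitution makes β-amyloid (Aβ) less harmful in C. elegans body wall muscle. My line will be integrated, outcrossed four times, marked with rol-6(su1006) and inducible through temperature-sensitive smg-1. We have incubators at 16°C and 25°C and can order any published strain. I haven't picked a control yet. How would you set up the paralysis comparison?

Best answer: Your line carries something besides the substitution, namely the marker that lets you recognise transgenic animals. Such tools are easily forgotten once a strain is built, but unless the control has them too, their influence is counted as part of your result.

Intuition says that a rolling worm is already compromised and should succumb sooner, making any delay especially convincing. In fact, Rollers paralyze later than strains with the same construct and an intestinal GFP marker. The evidence covers only a few strains, and the mechanism is unknown. But pick a GFP control, and a substitution that does nothing could look protective.

Order a reference expressing wild-type Aβ with rol-6(su1006) and the same smg-1 background. A Roller without Aβ won't serve, because it can't show when Aβ paralysis normally occurs.

Shift synchronized third-stage larvae from 16°C to 25°C and score every two hours, using a pilot to choose a start between 12 and 18 hours. Use three populations totaling over 100 worms per genotype, in at least three runs. Blot for total Aβ at about 24 hours, since low expression also mimics protection. Report your line's time to 50% paralysis minus that of the Roller reference from the same run.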